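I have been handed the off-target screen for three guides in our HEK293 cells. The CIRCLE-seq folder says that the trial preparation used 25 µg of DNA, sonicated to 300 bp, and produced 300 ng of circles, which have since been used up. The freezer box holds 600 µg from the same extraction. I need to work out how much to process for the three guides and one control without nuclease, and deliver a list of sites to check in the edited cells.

My first question is whether yield limits this job. It can when a small sample is sonicated and too few circles survive, and then I would try enzymatic fragmentation before seeking more material. Here recovery is 300 ng out of 25,000 ng, or 1.2%, slightly above the nominal 1%. Four reactions require 1,000 ng of circles, which means about 83 µg of input. I have 600 µg, so I will keep the sonicator and follow our existing procedure.

1. I will shear four 25 µg portions to an average of 300 bp with the recorded settings. That should provide about 1,200 ng of circles.
2. I will repair the ends, add A-tails and ligate the uracil-containing stem-loop adapter.
3. I will digest with lambda exonuclease and exonuclease I to clear molecules that lack an adapter at either end.
4. I will prepare the ends with USER and polynucleotide kinase, ligate at 5 ng/µL to form circles, and destroy the remaining linear DNA with Plasmid-Safe DNase.
5. I will pool and quantify the circles. If I have less than 1,000 ng, I can simply process a fifth portion.
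6. For each guide, I will cleave 250 ng in 100 µL with 90 nM Cas9 and 90 nM guide. The control gets the same mass of circles without nuclease.
7. I will build and sequence the libraries, then check that each intended target is at or near the top of its list and that the site consensus fits the guide and PAM.
8. I will pass on the candidates for amplicon sequencing in edited and wild-type cells, noting that signals around 0.1% may be background.

Changing the fragmentation would cost me a digestion time course and another pilot, only to save DNA that we have in abundance. I also have no evidence that it would detect more sites. I will book the sonicator.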